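A drop of buffer on a frozen section can turn a neat stripe of stained nuclei into a uniform glow. The stripe marked where dye entered the living tissue. On wetting, leftover dye probably reaches cells that are now all permeable, and delivery appears wider than it was.

Stain can also outlast a structure. In mouse nerve endings injured by antibody and complement, the internal filaments can break into pieces that still stain, so wrecked endings count as healthy. In each case the sample changes while the signal survives.

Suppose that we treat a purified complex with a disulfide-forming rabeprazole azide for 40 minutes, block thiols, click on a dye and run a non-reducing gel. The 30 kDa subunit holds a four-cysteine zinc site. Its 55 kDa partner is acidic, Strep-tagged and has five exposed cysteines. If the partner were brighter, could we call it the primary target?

That reading assumes nothing changes between marking and looking. When a marker survives transfer or breakdown, it can advertise something that isn't there. Here the probe can spread like the dye, handed on to free thiols. The site can also fall apart like the nerve ending, although its remains need not keep the signal, since cysteines freed by zinc loss attack the disulfide too. A bright partner could therefore be a mere recipient, and late blocking cannot reverse the handover.

Repeat with N-ethylmaleimide (NEM) present from the outset. It caps free thiols, while zinc's ligands largely escape and still react with probe.

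1. Prepare protein at pH 7.5 without reductants or chelators.
2. Add azide probe to 2 µM together with fresh NEM, comparing 0, 1, 10 and 50 mM.
3. After ten minutes at room temperature, proceed immediately to copper-free click chemistry and a non-reducing gel.
4. Assign the target at the lowest NEM concentration giving sharp, selective labelling.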